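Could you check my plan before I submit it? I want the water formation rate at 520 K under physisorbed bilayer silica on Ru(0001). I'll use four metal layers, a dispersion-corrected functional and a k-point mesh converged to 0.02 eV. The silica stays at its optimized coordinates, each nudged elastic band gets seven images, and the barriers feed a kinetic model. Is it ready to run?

Sampling is the usual worry, but your mesh is already converged. I'd look instead at the loosely held component to which you've assigned one position. When nobody knows where such a component sits during reaction, every barrier inherits the guess. Your silica can neither lift nor slide. Preventing lift probably exaggerates repulsion, and lateral position can shift a barrier by about 0.7 eV, apparently through the transition state's alignment with a ring center. You could blame confinement for a slow step that your constraint created.

Replace the frozen film with two series from the same optimized structure. Free every silica coordinate in one. In the other, fix x and y at their starting values and let z relax. Relax the adsorbates and upper metal layers in both, and include hydrogen entry and water escape. Solve the kinetic model separately for each, and report the rate as a range if they disagree.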